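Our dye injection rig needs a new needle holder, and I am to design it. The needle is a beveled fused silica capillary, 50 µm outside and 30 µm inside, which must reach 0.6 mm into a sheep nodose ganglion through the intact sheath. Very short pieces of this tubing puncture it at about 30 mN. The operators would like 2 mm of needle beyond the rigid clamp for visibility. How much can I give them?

Until it breaks through, this needle is a slender column pressing on a tough, rounded body that can move. I cannot count on the bevel anchoring it, because the bevel may glance off or travel sideways with the ganglion. That makes fixed-free, with effective length factor K = 2, my starting condition.

For a tube with outer diameter D and bore d, I = π(D⁴ − d⁴)/64, which here is 2.67 × 10⁻¹⁹ m⁴. The greatest length that carries force F is L = (π/K)√(EI/F). With E near 72 GPa, I get 1.26 mm.

The customary pinned value, K = 0.7, would allow 3.6 mm and make the requested 2 mm appear to have a threefold load margin. With a sliding tip, however, that needle buckles at about 12 mN, well before puncture.

I still need an allowance for variable forces and tubing dimensions. An exposure of 0.9 mm gives roughly twice the required load and still reaches the target, so I will draw that.

I am extrapolating from limited experience with solid shanks. Before machining the final holder, I will record force and video on fresh ganglia left free to shift.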